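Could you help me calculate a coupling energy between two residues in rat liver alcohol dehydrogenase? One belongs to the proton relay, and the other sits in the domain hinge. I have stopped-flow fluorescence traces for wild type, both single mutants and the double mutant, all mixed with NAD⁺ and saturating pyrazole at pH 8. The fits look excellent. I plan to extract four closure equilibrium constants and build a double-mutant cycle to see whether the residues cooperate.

Secure those four constants first. Relay mutations can slow deprotonation after pyrazole binds, a first-order delay that survives saturation and could masquerade as coupling. Repeat the fluorescence series for each protein using trifluoroethanol and caprate as traps. Assuming closure precedes trapping, each protein's closure constants must hold across all three ligands. Globally fit the fastest trap's progress curves for K = k_close/k_open, then calculate the coupling energy as −RT ln[(K_double·K_WT)/(K_relay·K_hinge)]. Call it model-dependent, because this approach has had little testing and even your fastest trap may partly limit the rate.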